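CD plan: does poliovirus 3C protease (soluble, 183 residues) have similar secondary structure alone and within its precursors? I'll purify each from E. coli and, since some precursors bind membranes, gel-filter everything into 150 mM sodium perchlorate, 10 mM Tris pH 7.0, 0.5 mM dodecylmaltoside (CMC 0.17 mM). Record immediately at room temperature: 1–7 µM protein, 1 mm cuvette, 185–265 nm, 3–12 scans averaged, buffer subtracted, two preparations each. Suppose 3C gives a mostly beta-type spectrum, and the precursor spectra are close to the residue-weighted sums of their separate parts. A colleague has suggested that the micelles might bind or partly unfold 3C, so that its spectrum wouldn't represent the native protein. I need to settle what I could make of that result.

Far-UV CD reports backbone conformation averaged over all residues. If the parts of a precursor keep their secondary structure when joined, its mean residue ellipticity will equal the residue-weighted sum of theirs. Substantial unfolding would add negative signal near 200 nm, while detergent-induced helix would add bands at 208 and 222 nm.

For the micelles to mislead me, they would have to restructure a sizeable part of 3C. That is typical of ionic detergents such as SDS, but dodecylmaltoside is mild and nonionic, and is routinely used to keep proteins folded and active. It coats exposed hydrophobic surfaces and has little tendency to open up a compact soluble domain. There is also little of it. Subtracting the CMC leaves 0.33 mM in micelles, which at roughly 100–150 molecules each is only about 2–3 µM micelles, comparable to the protein concentration. Incidental binding that leaves the backbone alone would not alter the spectrum.

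The supposed result points the same way. 3C has a chymotrypsin-like fold of two beta barrels, so a mostly beta-type spectrum is what the native protein should give. Every sample is also in the same buffer, so detergent is not a difference between free 3C and its precursors. The colleague's suggestion is too unlikely to change the interpretation, and I'll keep the common buffer, which the membrane-binding precursors need.

I can take the 3C spectrum as representing the folded protease, and the additivity as evidence that joining it to its neighbours causes no large net change in secondary structure. The agreement between duplicate preparations sets how small a change I could detect, and the claim does not extend to loop movements or domain orientation. The conclusion to write is that 3C has similar overall secondary structure alone and within its precursors.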